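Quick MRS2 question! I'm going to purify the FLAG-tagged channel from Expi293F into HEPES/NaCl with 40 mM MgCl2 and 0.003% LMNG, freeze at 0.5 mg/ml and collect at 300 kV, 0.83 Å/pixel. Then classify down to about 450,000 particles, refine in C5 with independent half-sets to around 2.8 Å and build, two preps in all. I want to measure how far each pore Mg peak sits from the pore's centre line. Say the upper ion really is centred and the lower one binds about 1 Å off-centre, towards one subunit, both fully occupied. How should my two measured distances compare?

Let's draw the pore from above, with one ion on the axis and the other 1 Å towards a subunit. We might hope that errors cancel because both are measured in the same map. But C5 averaging treats them differently: it leaves the centred ion alone and turns the displaced one into five copies, each at one-fifth weight, on a ring of radius 1 Å.

Can we resolve that ring? Neighbouring copies are about 1.2 Å apart, and the most distant are only 1.9 Å apart. At 2.8 Å resolution, each is blurred with a Gaussian width of very roughly σ = 1 Å. Such a ring has a central maximum unless its radius exceeds about 1.4σ, so our five copies merge into one peak on the axis. We could normally locate an isolated peak much more precisely than the resolution, but symmetry has removed the displacement itself. Both half-maps and both preps will agree because they share that constraint.

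We should also consider whether the axial peaks could be spurious, since noise is relatively enhanced on a symmetry axis. It would have to rival a fully occupied ion and recur at the same height in independent maps. With 450,000 particles and two preps, that is unlikely. Here the ions are real, and it is the lower one's position that misleads us.

So we should measure essentially 0 Å for both ions. The lower peak may be somewhat broader and weaker, but mobility or partial occupancy would look similar, and any offset in the built model would not be a reliable measurement. To look for the displacement, we can try C1 refinement or symmetry expansion with focused classification. That will probably work only if the surrounding protein is also asymmetric, because one Mg ion gives too little signal to orient particles. Otherwise, even C1 will average the five directions, and we should report the radial offset as unresolved.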